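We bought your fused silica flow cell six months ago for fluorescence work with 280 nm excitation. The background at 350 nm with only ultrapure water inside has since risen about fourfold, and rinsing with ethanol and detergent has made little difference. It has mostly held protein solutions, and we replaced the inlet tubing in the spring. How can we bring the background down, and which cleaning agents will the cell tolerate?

The likeliest cause is protein baked onto the windows by UV, since tryptophan emits near 350 nm and ethanol tends to fix deposits. Leaching from the new tubing comes next.

1. Disconnect the tubing and fill the cell with fresh ultrapure water from a glass syringe. If the background drops, fit PTFE, FEP or PEEK tubing. Check the same water in a clean cuvette to exclude the water and instrument.
2. If the cell is responsible, soak it in 1 mg/mL pepsin in 10 mM HCl for an hour at 37 °C, then rinse.
3. Follow with 2% Hellmanex III for 30 minutes at about 35 °C, and flush thoroughly with water.
4. For stubborn residue, use roughly 2 M nitric acid for an hour in a fume hood, with fittings removed and all ethanol rinsed out, since they can react violently.

Fused silica tolerates all of these, but cemented joints and seals may not, so use nitric acid only if your cell's datasheet specifies fully fused construction. Avoid hydrofluoric acid, hot or concentrated alkali, abrasives and ultrasonic baths.

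If the background persists, clean the outer faces and measure the cell dry. Continued emission suggests damaged silica or fluorescing cement, and probably means replacement. In future, flush with buffer, detergent and water after each protein run, before any ethanol.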